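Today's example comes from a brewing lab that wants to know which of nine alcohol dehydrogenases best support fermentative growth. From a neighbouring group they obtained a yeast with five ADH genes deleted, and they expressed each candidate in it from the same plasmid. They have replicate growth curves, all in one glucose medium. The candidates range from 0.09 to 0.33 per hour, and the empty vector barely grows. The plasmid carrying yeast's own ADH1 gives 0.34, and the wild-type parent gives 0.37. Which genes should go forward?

Most of you would sort the nine by growth rate and take the top few. Before we do that, ask yourselves when it would mislead us.

A strain that has been through many deletions, especially with repeated Cre-loxP marker recycling, can carry damage elsewhere in its genome. If that damage limits growth, every adequate enzyme runs into the same low ceiling. The native gene does too, so a mediocre candidate appears to match it. You can see how low that ceiling is only by looking at the true wild type.

So divide the rate with the native gene by the rate of the parent. Here that is 0.34 over 0.37, or about 0.9. This host grows almost normally once it has a good enzyme, and the candidates spread out widely below that. Your first instinct was right, and there is no reason to rebuild anything.

Now let's do the job. First, plot the natural logarithm of optical density against time for each culture, and fit the slope over the straight, exponential stretch. That keeps lag and final density out of your estimate.

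Second, average the replicates and divide each candidate's rate by the ADH1 rate. The empty vector shows you what no rescue looks like.

Third, put all nine in order, treating gaps smaller than the scatter between replicates as ties. If the leaders tie close to the wild-type rate, assay their activities in cell extracts. They may really be alike, or each may supply more activity than growth requires.

Fourth, measure ethanol and by-products before you choose, since a somewhat slower strain can make more product or a cleaner one.

Finally, remember that the order belongs to this expression level. If the brewers intend to use a single integrated copy, they should confirm their favourites that way. For the present screen, they keep the strain they were given.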